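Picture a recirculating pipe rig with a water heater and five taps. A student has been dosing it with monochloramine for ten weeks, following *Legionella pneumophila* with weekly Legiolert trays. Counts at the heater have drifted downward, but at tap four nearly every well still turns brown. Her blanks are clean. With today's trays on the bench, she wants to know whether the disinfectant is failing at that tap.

She cannot tell yet, because other bacteria can turn those wells brown too. If one lives in tap four, it will mimic a stubborn hot spot every week, even while the heater's positives are real. Clean blanks cannot reveal that.

So she keeps the trays. From every one, under BSL-2 containment, she picks positive wells at random, large and small, and runs species-specific PCR. If all n confirm, her one-sided 95% lower bound on the true fraction is 0.05 raised to the power 1/n. Five wells get her only to 55%, and ten to 74%.

When all confirm, she reports the most probable number and how many she tested. Otherwise, she tests the rest and recalculates from confirmed wells, or calls the tray unquantifiable. She cannot simply scale the estimate, because it is nonlinear.

Her discarded trays remain presumptive, so she resamples, taking a liter per location to allow plating and qPCR too. Only confirmed results can judge the monochloramine. And remember that exposing false positives would not prove it works.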